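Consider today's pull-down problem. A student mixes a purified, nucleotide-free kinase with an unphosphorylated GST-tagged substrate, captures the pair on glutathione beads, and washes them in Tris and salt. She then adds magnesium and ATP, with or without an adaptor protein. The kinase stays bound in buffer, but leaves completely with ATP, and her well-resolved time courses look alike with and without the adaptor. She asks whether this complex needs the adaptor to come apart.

A hasty verdict of washing artifact would discard a sound answer. That artifact arises when a kinase has already transferred phosphate and is isolated while stalled with ADP in its pocket. Washing can remove the ADP, allowing ATP to bypass the exchange that a regulator controls. For such a complex, you would restore ADP and magnesium before testing release.

But look at her starting materials. The kinase had no nucleotide, and the substrate had no phosphate. No catalysis preceded the washes, so there was no product ADP to lose. Any ADP made after she starts the reaction forms during the measurement, where a resulting stall would be visible.

We therefore analyze her experiment in the ordinary way. Divide retained kinase by bead-bound substrate, normalize to time zero, and fit the decays. Compare the rate constants and their uncertainties across independent preparations, using the buffer control to account for spontaneous loss. If they agree, she should report that ATP suffices and that the adaptor has no detectable effect under these conditions.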